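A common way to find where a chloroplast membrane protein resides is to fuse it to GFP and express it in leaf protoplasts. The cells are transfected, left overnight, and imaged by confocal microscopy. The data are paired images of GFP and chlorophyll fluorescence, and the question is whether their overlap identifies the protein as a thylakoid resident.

Overlap requires two events: import into the chloroplast, then delivery to thylakoids. In customary overnight darkness, import continues while delivery can stall, so a thylakoid protein may look stromal. It follows that you should vary the light. Split transfected cells between illuminated and dark plates for 12 hours at 22 °C, during the donor plants' day. If chlorophyll correlation rises from near zero to roughly 0.7 in light while a stromal marker stays distinct, assign the destination from illuminated cells. Evidence rests on one protein, so compare both plates for yours.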